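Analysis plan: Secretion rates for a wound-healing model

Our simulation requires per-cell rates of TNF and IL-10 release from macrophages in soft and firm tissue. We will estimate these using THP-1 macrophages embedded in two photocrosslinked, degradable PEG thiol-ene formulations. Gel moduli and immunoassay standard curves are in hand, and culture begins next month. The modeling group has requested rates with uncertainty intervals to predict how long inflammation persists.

Cells should be encapsulated as suspension monocytes and only then differentiated, using 200 nM PMA for 72 hours. Embedding a single batch of finished macrophages would appear to standardize the input, but they may survive curing much less well than monocytes. The simulation would then inherit rates from injured survivors, which normalization cannot repair.

Gels will be washed at least twice and stimulated in PMA-free medium. For each cytokine, we will calculate:

Rate = (concentration × medium volume) / (viable cells × collection time).

Intervals will reflect variation among independent castings.

This preparation has had mixed results across laboratories and is unverified in firmer gels. Before releasing any rates, the analyst must therefore review two checks for each formulation. Confocal live/dead counts on days 1, 3, and 7 must show sustained survival. CD11b and CD68 profiles of collagenase-recovered cells must resemble those of macrophages differentiated on plastic, with untreated encapsulated cells as the baseline. If the formulations differ on either check, we will not attribute their secretion difference to stiffness alone.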